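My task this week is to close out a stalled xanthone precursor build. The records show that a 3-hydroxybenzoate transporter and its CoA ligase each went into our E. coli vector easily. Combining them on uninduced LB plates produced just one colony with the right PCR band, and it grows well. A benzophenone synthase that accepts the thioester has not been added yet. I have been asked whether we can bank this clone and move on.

A quick sign-off could bank a clone that grows well precisely because one gene is broken. With both intact, background expression and stray aromatic acids from yeast extract might strand the cell's CoA in an unusable thioester. A PCR band would miss a point mutation that prevents this.

I will sequence the colony, but my main effort goes into rebuilding with the synthase on the same plasmid. It liberates CoA using malonyl-CoA that the host already makes, and even low turnover could handle such a small input. Three genes may therefore clone more readily than two. I will assemble them together so that no intermediate carries the unprotected pair.

Before banking anything, I want to see thioester formation in an enzyme assay. I also want evidence of uptake from growth at several acid concentrations, with and without inducer, against a no-transporter control.

I am extrapolating from benzoate, where the mechanism itself is unproven. Comparing recovery of intact two-gene clones on minimal medium and LB would help show whether it applies here.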